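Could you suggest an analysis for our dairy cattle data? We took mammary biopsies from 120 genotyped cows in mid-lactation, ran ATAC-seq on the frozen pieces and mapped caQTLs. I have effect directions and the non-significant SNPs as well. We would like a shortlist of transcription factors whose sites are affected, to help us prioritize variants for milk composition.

Your biopsies combine secretory, myoepithelial, stromal and immune cells. A single enrichment test over all peaks favors their shared factors, while a lineage's own signal is diluted by irrelevant variants and motif matches. I would proceed as follows.

1. Find or generate single-cell ATAC data from lactating bovine gland, which can come from other cows. Define accessible regions per cell type, keeping shared regions separate.
2. Restrict both the caQTLs and the tested, non-associated controls to each set. This is essential, because unrestricted controls make a lineage's normal motif content look like a genetic effect.
3. Subtract the less accessible allele's motif score from the more accessible allele's. Start by calling absolute differences above 2 altered, then try nearby thresholds.
4. Compare the altered fractions of caQTLs and controls with Fisher's exact test, adjusting across every motif and set.
5. Add an all-peak test for shared factors. It also shows what splitting gained, which is not well established across tissues.

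Shortlist factors expressed in the cells where the affected regions are open, and confirm them with binding assays.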